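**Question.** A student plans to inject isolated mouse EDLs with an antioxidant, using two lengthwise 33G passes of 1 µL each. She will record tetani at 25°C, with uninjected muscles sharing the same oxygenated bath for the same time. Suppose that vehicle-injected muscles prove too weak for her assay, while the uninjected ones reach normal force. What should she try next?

**Model answer.** Poor oxygenation is the usual suspect, but normal force from muscles in the same bath argues against it.

The weak muscles have had an object driven along an array of long, continuous elements. Breaking such an element at one spot can remove its whole contribution, so the loss follows the number intersected and may greatly exceed the area of the hole.

Here the elements are fibers, and even a 33G needle could cross many in so small a muscle. If she assumes that swelling is responsible and cuts the volume, she may sacrifice dose and recover nothing.

In rat EDL, two lengthwise 30G passes reduce maximal specific force by about 30%, probably for this geometric reason, while 20 µL of saline adds no measurable loss. For a different muscle size and needle, that is only grounds for suspicion. She should compare untreated, needle-only and vehicle groups at 100–200 Hz, with equal handling. If needle-only muscles are as weak as vehicle muscles, she should try one pass or shorter passes before reducing the volume. If vehicle muscles are much weaker, she should examine the solution and its volume.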